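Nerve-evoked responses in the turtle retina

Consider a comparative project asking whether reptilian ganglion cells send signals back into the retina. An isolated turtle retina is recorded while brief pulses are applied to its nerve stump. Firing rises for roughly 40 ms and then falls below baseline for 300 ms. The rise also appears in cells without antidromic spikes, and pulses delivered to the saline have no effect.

Neither observation establishes a circuit origin, because stimulating the nerve may itself alter excitability. Each phase needs its own test. Record the same spontaneously active cells before and during gap-junction blockade with 100 µM meclofenamic acid, comparing each phase with prestimulus firing. Loss of the late suppression confirms drug action. If the rise persists, coupling alone is unlikely to explain it. Altered intrinsic excitability is then plausible, although incomplete blockade, chemical excitation and efferents remain possible. This dissociation rests on limited salamander evidence, so check it directly in turtle.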